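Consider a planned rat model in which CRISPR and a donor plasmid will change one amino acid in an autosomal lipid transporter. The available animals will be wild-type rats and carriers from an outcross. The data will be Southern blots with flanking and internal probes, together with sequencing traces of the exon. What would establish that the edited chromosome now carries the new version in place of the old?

Count the total copies of the exon in carriers from the final line. The reason follows from what each chromosome contributes to the data.

Write N for a normal copy and M for a mutant one. A clean carrier is N/M. If the edited chromosome holds a tandem duplication, the carrier is N/NM. Such alleles occur in mouse ES-cell targeting. Their frequency with CRISPR is unknown, but counting is cheap enough to do in these rats too.

A Southern fragment depends only on the restriction sites around the probe. When the duplicated unit is tens of kilobases long, each copy keeps its local surroundings, so both genotypes give the predicted sizes. Both also contain N and M, so both give a mixed peak. What separates them is quantity.

Run quantitative or digital PCR with an assay that detects N and M alike, plus a reference on another autosome. Target/reference is proportional to exon copies per genome. Dividing by the same ratio in wild type cancels the proportionality constant, and wild type has two copies, so:

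Copies = 2 × (carrier target/reference) ÷ (wild-type target/reference).

N/M gives two copies and a normal-to-mutant ratio of 1:1. N/NM gives three and 2:1. At equal loading, the normal Southern band is half the wild-type strength in the first case and full strength in the second.

Removing the untouched chromosome gives an alternative test. With primers that amplify both versions, a known M/M homozygote, or M opposite a null that cannot amplify, yields only mutant sequence, which settles the matter. NM/NM still yields both and would be mistyped as a heterozygote.

With only outcross carriers available, use the count. Accept replacement at two copies. At three, repeat on fresh DNA, and if the result holds, breed from an independent founder and count again.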